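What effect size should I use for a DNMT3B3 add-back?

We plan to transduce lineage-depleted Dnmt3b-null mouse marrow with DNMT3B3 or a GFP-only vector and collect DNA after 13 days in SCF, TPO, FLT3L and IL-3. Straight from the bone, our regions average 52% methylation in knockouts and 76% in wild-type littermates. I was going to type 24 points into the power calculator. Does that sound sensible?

I would enter 12 points at most, because your GFP cells are unlikely to stay at 52%. Knocking out Dnmt3b leaves DNMT3A intact, and progenitors that have it regain some lost methylation just by being expanded. The likely explanation is that cytokine culture keeps the enzyme abundant.

Call the fraction recovered without treatment f. Your control should finish at 52 + 24f. Ideally, get f by carrying GFP-only cells through all 13 days and scoring the regions you already defined. Failing that, 0.25 to 0.5 is a working guess, which places the control at 58% to 64%. Design for 64%. Halving the difference roughly quadruples the replicates you need if the variance is unchanged.

When the data arrive, report (treated − control)/(76 − control), using the GFP arm harvested on the same day. Subtracting 52 would credit DNMT3B3 with recovery that was happening anyway. Add wild-type DNMT3A as a positive control, and try DNMT3B3 in Dnmt3a-null cells, where it should fail for lack of its partner.

Evidence for this rise comes from one culture system, so the pilot is worth doing.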